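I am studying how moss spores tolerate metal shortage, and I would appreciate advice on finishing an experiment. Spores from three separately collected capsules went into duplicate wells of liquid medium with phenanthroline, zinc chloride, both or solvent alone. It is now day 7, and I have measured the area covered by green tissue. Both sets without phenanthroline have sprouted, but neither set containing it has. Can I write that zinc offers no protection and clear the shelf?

A spore that is alive but stalled takes up almost the same area as a dead spore. Your measurements therefore leave open whether zinc has kept any alive, so hold on to the plates.

The essential step is to let survivors grow. Move all four treatments into normal medium without phenanthroline or supplemental zinc. Handle the chelator-only wells exactly like the others, because they reveal how much recovery happens unaided. Gently spin down and return loose spores, then check that the exchange has not emptied any wells.

Measure again after about four days, or longer if your moss normally sprouts slowly. Keep the imaging settings fixed and verify that new area consists of filaments. At both readings, calculate protection as the covered fraction with both additives minus that with phenanthroline only, comparing within capsules.

A gap that opens only at the second reading means that zinc preserved the ability to resume growth. Matching regrowth calls for more chelator next time, while no regrowth calls for less or a briefer exposure. Evidence for this delayed benefit is limited and comes from chytrids, so check that your capsules agree.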